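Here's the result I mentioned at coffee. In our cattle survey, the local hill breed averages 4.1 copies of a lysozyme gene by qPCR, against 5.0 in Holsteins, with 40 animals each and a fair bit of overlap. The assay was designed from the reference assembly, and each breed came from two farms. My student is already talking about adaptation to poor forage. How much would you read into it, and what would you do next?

Not much yet. That gap is only about 0.3 of a cycle, which a primer mismatch in the hill breed or a difference in DNA quality could produce. A primer-site variant missing from the reference can stop one copy amplifying, so five reads as four on every repeat. Cattle also have several similar lysozyme genes, and two farms per breed may mean only a few sires.

First, plot the results by farm, extraction batch and plate. Then run about a dozen animals per breed, spanning the range, by digital PCR with two target assays that share no primer sites and a validated two-copy reference. Real variation should give matching, near-integer counts, whereas a hidden copy leaves one assay a whole copy lower. If the assays disagree, sequence the primer sites or check genome read depth.

If it holds, sample unrelated animals from more farms and breeds. Adaptation would need divergence beyond the genome-wide background, and ideally a link to digestion, since drift or dairy selection could also explain it.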